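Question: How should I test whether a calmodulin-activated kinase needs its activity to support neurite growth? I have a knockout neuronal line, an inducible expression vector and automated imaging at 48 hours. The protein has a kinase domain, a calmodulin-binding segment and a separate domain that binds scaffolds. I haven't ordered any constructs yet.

Best answer: You need to subtract one job from a protein that has several. Those jobs rely on the same folded structure, so even a tiny edit may spoil more than you intend. In the yeast lipid pump Drs2p, changing the catalytic aspartate also slashes the yield of both pump and partner subunit, possibly by weakening their association, while another inactivating substitution leaves yield normal.

If your kinase-dead construct happened to disturb scaffold binding, short neurites would make phosphorylation seem necessary even if it weren't. I can't say that it will, but equal immunoblot bands wouldn't exclude it.

Inactive mutants can give opposite answers: RNase L R667A fails to suppress migration, while the activator-contact mutant Y312A works like wild type. Order an active-site mutant, a single substitution at a direct calmodulin contact, and a fragment lacking the kinase domain but retaining the whole scaffold-binding domain. Match their expression to wild type and check each for residual activity. One verified inactive rescuer argues that catalysis is dispensable. If all fail, call a requirement plausible but unproven.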